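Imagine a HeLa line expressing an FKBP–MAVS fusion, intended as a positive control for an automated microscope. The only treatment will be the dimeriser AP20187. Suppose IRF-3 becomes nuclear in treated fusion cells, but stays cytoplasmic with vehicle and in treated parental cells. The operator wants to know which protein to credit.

Question 1: In what circumstances would crediting only a cytosolic pathway miss something?

Answer: It would when explaining HeLa death from injected poly I:C, where complete, fast killing takes the endosomal adaptor TRIF plus PKR.

Question 2: Does that concern carry over to this assay?

Answer: No. The cells receive no dsRNA to engage PKR or a sensor upstream of TRIF. The drug clusters MAVS directly, and the response requires both drug and fusion.

Question 3: How should the operator proceed?

Answer: Credit MAVS and adopt the line as the positive control.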